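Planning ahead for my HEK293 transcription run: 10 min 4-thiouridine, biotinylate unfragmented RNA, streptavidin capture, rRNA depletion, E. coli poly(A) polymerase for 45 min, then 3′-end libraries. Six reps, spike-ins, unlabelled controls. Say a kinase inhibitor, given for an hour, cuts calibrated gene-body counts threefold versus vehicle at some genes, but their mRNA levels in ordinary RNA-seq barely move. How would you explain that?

Your two assays measure different things. Adding tails lets you sequence the growing ends of labelled RNA, so gene-body counts report active polymerases, whereas ordinary RNA-seq reports a pool built up over hours.

Could mature mRNA swamp the nascent signal? Some will come through as background or be completed during the pulse, but its 3′ ends map to poly(A) sites, which you can exclude. Degradation fragments and internal priming can land within genes, and your unlabelled controls will gauge that carryover. A stable background would also tend to shrink a threefold drop, not create one.

Faster elongation could lower polymerase density without reducing output, but it would need to roughly triple, which is much less likely than fewer polymerases entering or staying in the gene.

The likeliest explanation is that transcription really has fallen and the mRNA hasn't had time to follow. With an illustrative five-hour half-life, an immediate threefold cut in synthesis lowers mRNA by only about 9% in an hour. You needn't invoke compensatory stabilisation. I'd expect intronic reads in ribo-depleted RNA-seq to be down already, short-lived mRNAs to fall first, and the rest to follow over several hours if inhibition persists.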